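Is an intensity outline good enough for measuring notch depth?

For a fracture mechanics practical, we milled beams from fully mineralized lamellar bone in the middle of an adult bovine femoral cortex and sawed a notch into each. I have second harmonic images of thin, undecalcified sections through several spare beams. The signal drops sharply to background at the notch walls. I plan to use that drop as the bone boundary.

Best answer: Your boundary was made by a saw in tissue that was already mineralized. Collagen and mineral therefore end at the same cut, and your plan is sound.

A bone microscopist would hesitate over a natural surface where cells had been laying down lamellae. Such a surface can carry deep osteoid, which has few fibrils and little mineral but gives a stronger second harmonic signal than the bone next to it, perhaps because mineral dims the latter. The luminous edge then overshoots the mineralized edge, and the two must be separated by overlaying a mineral map from the identical section. Milling removed the outer growth surfaces from your beams, and no osteoid can have formed on a notch cut after death.

Go ahead with the images you have. Check the scale against a stage micrometer, take intensity profiles across the edges, and place each boundary halfway between the local bone signal and background. Measure perpendicularly from the line of the beam face to the notch root, skipping any sections that chipped there.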